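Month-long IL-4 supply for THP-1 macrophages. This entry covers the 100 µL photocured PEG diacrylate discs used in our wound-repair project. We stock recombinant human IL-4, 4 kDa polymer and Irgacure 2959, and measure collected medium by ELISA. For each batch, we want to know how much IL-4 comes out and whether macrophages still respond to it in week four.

1. **Never put IL-4 in the precursor.** At tens of µg/mL, expect almost none to emerge detectably, probably because of radical damage or tethering. Concentrated test proteins mask this.
2. Dissolve Irgacure at 0.5% w/v in PBS (70 °C, dark) and cool. Add 10% polymer and 5% 3-sulfopropyl acrylate potassium salt, whose charge stretches useful release from days to weeks.
3. Cure at 365 nm for ten minutes, excluding oxygen because it inhibits gelation.
4. Remove leftover reagents in 5 mL PBS for five days at 37 °C. Sterilise now to spare the cytokine, and rinse three times.
5. Load in 500 µL of 2 µg/mL IL-4 for 24 hours at 37 °C. Measure uptake by depletion against a gel-free tube, which corrects for other losses.
6. Exchange 2 mL of serum-containing medium at 2, 4 and 6 hours, daily until day five, then twice weekly. Divide the summed released mass by uptake.
7. Compare late samples with matched fresh IL-4 and blank-disc medium for CCL22 induction, because ELISA cannot establish activity. Direct disc contact with cells needs separate validation.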